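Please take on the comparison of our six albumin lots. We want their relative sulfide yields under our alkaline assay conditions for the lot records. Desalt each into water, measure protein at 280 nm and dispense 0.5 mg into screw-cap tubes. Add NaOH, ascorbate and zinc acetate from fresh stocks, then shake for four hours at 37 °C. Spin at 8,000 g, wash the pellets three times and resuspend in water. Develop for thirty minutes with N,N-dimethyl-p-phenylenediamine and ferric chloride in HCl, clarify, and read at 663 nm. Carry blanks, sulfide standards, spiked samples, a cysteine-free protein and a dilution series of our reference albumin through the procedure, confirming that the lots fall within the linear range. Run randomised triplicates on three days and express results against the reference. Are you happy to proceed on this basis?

The first chemical question is where the sulfide comes from. Alkali can release it from persulfides and polysulfides, but also through breakdown of ordinary disulfides, of which albumin has seventeen. That would undermine a claim about pre-existing reactive sulfur. Here, however, the recorded quantity is relative yield under these particular conditions, so sulfide formed during incubation is a legitimate part of the result.

Calibration needs a closer look, because a sulfide standard is available for zinc trapping immediately, whereas albumin releases sulfide gradually. Protein carried into the pellet could also adsorb methylene blue and remove it during clarification. Standards and samples therefore need not have equal recovery. Yet the final ratio compares albumin with albumin, at matched mass and through identical steps, so these losses should be largely shared. The spiked samples would expose a lot with unusual trapping or colour recovery, while the reference dilution series would reveal losses that depend on protein load.

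The lots could also differ in salts, stabilisers and bound ligands. Desalting removes buffers that might shift the alkalinity, along with free ultraviolet absorbers. Some bound acetyltryptophan, if present, could persist and inflate the protein estimate, but nothing stated suggests such a formulation. Retained fatty acids or metals might alter sulfide release, although that would be a property of the lot under the chosen conditions and belongs in its record.

Finally, ascorbate could consume ferric iron and suppress colour development, but three washes should remove nearly all of it while leaving insoluble zinc sulfide behind. Alkali, zinc and capped tubes limit volatilisation during incubation. The blanks and cysteine-free protein cover reagent background and residual turbidity, and the processed standards would show poor pellet recovery.

None of these risks seems likely to distort the intended comparison, and confidence in the design is fairly high. The work should go ahead as planned, with results recorded as sulfide yields relative to the reference albumin under the stated alkaline conditions.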